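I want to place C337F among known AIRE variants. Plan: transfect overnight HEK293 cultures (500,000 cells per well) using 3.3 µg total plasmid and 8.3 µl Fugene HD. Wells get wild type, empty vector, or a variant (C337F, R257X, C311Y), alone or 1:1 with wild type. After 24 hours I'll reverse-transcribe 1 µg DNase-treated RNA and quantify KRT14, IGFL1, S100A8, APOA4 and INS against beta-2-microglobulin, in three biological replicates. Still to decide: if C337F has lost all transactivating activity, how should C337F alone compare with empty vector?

HEK293 cells express little or no AIRE, so empty vector sets the basal level of these five transcripts. Wild type should raise them. A protein with no transactivating activity adds nothing to that baseline, and when expressed alone it has essentially no endogenous AIRE to inhibit.

Could the mutant plasmid depress expression nonspecifically? Every well gets the same total DNA and Fugene, so transfection stress is shared, and normalising to beta-2-microglobulin removes general changes in RNA recovery. The wild-type wells also carry a comparable burden of overexpressed protein. To mislead me, a single substitution would have to selectively suppress five different targets relative to the reference within 24 hours, by enough to cancel their induction. That is implausible.

Any dominant-negative effect belongs to the 1:1 wells, read against C311Y and the recessive R257X.

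C337F alone should therefore match empty vector within replicate scatter, at roughly onefold for KRT14, IGFL1, S100A8, APOA4 and INS, and well below wild type. Any transcript barely detectable with empty vector should remain barely detectable.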